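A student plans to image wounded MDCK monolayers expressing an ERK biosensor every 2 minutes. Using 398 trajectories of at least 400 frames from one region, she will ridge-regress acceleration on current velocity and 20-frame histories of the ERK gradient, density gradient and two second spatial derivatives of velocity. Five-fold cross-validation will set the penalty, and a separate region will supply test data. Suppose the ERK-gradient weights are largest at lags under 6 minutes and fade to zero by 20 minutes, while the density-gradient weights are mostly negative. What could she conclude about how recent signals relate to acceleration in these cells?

Her weights respond to covariance between tracked motion and each signal's history, so I would first ask whether sampling noise could draw these curves. Neighbouring cells share waves, making 398 tracks fewer than 398 independent observations. Still, each lasts over 13 hours and should span several waves, and she is fitting only about 80 penalised weights per direction. With no relationship, she would expect small, wandering weights and no predictive gain in the separate region. If prediction holds there, a sampling accident is unlikely.

ERK gradients also resemble themselves from frame to frame, and ridge regression spreads weight across correlated lags. Even an instantaneous response could therefore leave a tail lasting several frames. That matters if she calls 20 minutes a biochemical memory, but such blurring is unlikely to turn a strongly delayed relationship into one peaking within 6 minutes.

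Density, meanwhile, is calculated from the positions of the moving cells themselves. In a travelling wave, conservation of cells makes acceleration point down the density gradient even if cells are indifferent to crowding. This could account for much of the negative weight, so the association would be real without demonstrating a pressure response.

Provided the model predicts the test region, she can conclude that acceleration is associated mainly with the ERK gradient of the last few minutes, with little added by gradients 20 to 40 minutes old, and that cells tend to accelerate from denser towards sparser areas. That stands as a predictive description, while identifying the driving forces would take a perturbation.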